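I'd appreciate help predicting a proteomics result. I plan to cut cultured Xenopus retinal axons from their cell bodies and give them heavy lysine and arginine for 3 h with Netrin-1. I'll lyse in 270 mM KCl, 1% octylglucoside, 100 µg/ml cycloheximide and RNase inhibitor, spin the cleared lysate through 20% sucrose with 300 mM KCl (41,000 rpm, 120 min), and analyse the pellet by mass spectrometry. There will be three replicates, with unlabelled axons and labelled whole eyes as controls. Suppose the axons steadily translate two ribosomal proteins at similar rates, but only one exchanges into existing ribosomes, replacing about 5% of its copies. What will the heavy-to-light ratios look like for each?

Replacing 5% of a protein's copies with fully labelled ones gives a heavy-to-light ratio of 5/95, or about 0.053. A protein that never exchanges should stay light unless its new copies reach the pellet another way.

Sucrose pelleting was developed for ribosome-rich cells and tissues, and it relies on assembled proteins greatly outnumbering passengers. Axons contain few ribosomes, which limits sensitivity, but each still carries at most one unfinished chain. Cycloheximide retains these chains, so their contribution needs estimating. A small ribosomal protein takes roughly a minute to make, against 180 minutes of labelling, so unfinished chains represent around 0.5% of its total output. If most of the exchanging protein's output is incorporated, similar synthesis gives the other protein a ratio of roughly 0.0003. Even if only a tenth is incorporated, that becomes about 0.003. Mimicking 5% exchange would require synthesis well over a hundred times greater than incorporation.

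Finished proteins could also ride down on messenger or ribosomal RNA. However, detergent and 270–300 mM KCl should strip most loose association, and specific binding to a scarce transcript supplies few copies relative to the ribosomes. These conditions do require magnesium, around 5–10 mM in both buffers, to keep the ribosomes intact.

Standard SILAC also assumes an almost fully heavy precursor pool, which is normally achieved over several cell divisions. A short pulse in severed axons competes with residual and recycled light amino acids. A pool that is 70% heavy would lower the ratio to about 0.036 while preserving the contrast, so the medium should lack light lysine and arginine.

The exchanging protein should therefore read about 0.05, or somewhat less with incomplete labelling. The other should read near zero, probably a few thousandths at most and often unquantifiable against the unlabelled axons. Any weak signal from unfinished chains should favour N-terminal peptides and disappear with puromycin release in a sample without cycloheximide.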